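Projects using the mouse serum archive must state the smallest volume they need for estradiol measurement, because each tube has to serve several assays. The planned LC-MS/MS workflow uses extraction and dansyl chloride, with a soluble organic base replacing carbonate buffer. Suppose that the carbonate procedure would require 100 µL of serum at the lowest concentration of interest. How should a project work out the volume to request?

1. Choose quinuclidine in acetonitrile before calculating any volume. It roughly matches carbonate's signal with estradiol standards and works for dansylation in serum extracts. The familiar alternative, DMAP alone, loses about a third, so at constant noise a 100 µL requirement would become about 150 µL. With pyridine-3-sulfonyl chloride, DMAP loses over half.
2. Add isotopic internal standard before extraction to correct concentrations. Allow no volume saving for it, because it cannot replace missing signal.
3. Treat the dried extract with 20 µL of dansyl chloride (2 mg/mL) and 20 µL of quinuclidine (1 mg/mL), each in acetonitrile. Heat for 15 minutes at 60 °C to form the derivative, evaporate, redissolve in 40 µL of mobile phase, and inject 10 µL.
4. Establish the quantification limit in serum extract, since dansyl assays commonly have high background and interfering peaks.
5. Divide that limit, in picograms per sample, by the lowest concentration of interest in picograms per microliter. Request the resulting volume, using 100 µL as the provisional budget.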